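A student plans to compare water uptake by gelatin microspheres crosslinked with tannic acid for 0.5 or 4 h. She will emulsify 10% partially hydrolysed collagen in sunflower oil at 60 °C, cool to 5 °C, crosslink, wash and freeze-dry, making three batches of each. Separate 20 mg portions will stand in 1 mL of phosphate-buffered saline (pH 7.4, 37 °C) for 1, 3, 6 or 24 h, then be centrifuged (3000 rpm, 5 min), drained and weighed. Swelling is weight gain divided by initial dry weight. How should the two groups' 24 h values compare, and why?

Let's start with what we'd normally expect: longer crosslinking gives a tighter network, so the 4 h spheres should take up less water. Weighing can show that, but the method was built for permanent, insoluble networks. It assumes that the 20 mg of solid we put in is still there when we weigh the pellet.

Does our material have that property? Partially hydrolysed collagen sets on cooling through junctions that melt below 37 °C, and its shorter chains dissolve readily. Tannic acid added in the cold, with no deliberate oxidation, holds the chains mainly through hydrogen bonds and hydrophobic contacts. These are reversible, and a day in warm buffer at pH 7.4 lets tannin and protein leach out. Some tannin may oxidise and form covalent links, but we can't count on that preserving the spheres. We should expect substantial loss, probably more from the 0.5 h group, where the tannin has had less time to penetrate.

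How much loss would matter? Take some illustrative numbers. If the 0.5 h spheres hold 8 mg of water per mg of solid but only 40% survives, the pellet weighs 72 mg and we calculate a swelling of 2.6. If the 4 h spheres hold just 5 mg per mg but 80% survives, the pellet weighs 96 mg and we get 3.8. Plausible losses are enough to reverse the ranking.

So we shouldn't expect the 24 h values to follow the usual rule. The 0.5 h group is likely to read as low as or lower than the 4 h group because more of it has dissolved, probably after peaking early and declining. The exact order needs measuring. She should weigh each wet pellet, then dry and reweigh it, correcting for buffer salts. She can then report the fraction of solid remaining and the water held per mg of surviving solid separately.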